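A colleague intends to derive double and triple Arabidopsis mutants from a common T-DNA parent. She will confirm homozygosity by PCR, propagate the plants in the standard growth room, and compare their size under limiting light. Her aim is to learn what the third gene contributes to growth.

A quick comparison could credit the third gene with a difference that comes from the stock. Relatives can share an insertion yet differ by a large adjoining duplication, unseen by insertion PCR or in routine long days. Only *mdh1.1* is known to do this, and there the duplication is linked to small, pale plants in short, dim days. She should assemble the locus from long reads in every compared line, inspect flanking coverage, and rebuild the key genotype with another allele. Accept her comparison once the structures match without extra rearrangements and the phenotype repeats.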